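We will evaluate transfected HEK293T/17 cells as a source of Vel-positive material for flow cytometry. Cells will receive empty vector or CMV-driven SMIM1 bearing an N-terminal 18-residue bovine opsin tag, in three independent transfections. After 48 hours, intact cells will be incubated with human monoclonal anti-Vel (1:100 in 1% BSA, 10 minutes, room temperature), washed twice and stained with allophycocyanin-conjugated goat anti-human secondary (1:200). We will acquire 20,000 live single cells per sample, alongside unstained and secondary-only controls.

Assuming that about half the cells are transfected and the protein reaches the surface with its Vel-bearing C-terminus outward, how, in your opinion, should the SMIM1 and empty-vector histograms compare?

On intact cells, anti-Vel can reach only what is exposed outside. With the stated orientation, the Vel-bearing C-terminus is accessible and the opsin tag lies in the cytosol, where it cannot cover the epitope or acquire N-linked glycans. Expressing cells should therefore bind both antibodies, while untransfected cells in the same tube should resemble the empty-vector sample.

Background from endogenous SMIM1 or nonspecific binding could complicate this. To hide the difference, however, it would have to approach the signal from CMV-driven overexpression. That is unlikely in a non-erythroid line without appreciable Fc receptors or surface immunoglobulin, particularly with dead cells excluded. Such binding would also appear in the empty-vector sample, so it would not create a bright population specific to SMIM1. Comparing empty-vector cells with their secondary-only control will show how much the primary contributes.

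Another consideration is that surface protein need not all form a recognisable antigen, since Vel reactivity depends on SMIM1 self-association and can be influenced by nearby glycosylation. Abolishing the signal would require nearly all the abundant protein to be unreactive. The extracellular sequence and transmembrane segment are intact, and staining is under native, non-reducing conditions, so these factors are more likely to affect brightness than to prevent detection.

The empty-vector histogram should show a single low-fluorescence peak at or slightly above the secondary-only control. The SMIM1 histogram should retain a similar peak and add a broad, brighter allophycocyanin population containing up to roughly half the cells. Because plasmid uptake varies, this may appear as a shoulder or long right-hand tail, and weak expressers may bring the gated positive fraction below 50%. The percentage above the empty-vector gate and the brightness of those cells will describe this mixed Vel-positive material better than the overall median.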